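Can a number go up when the thing it measures stays put? Cell biologists often report the phosphate-tagged form of an enzyme as a share of its total. The drug CHIR99021 can, for unknown reasons, reduce the total amount of the enzyme it blocks. The share then grows without any additional tagged enzyme.

Gene editors working in zebrafish meet something similar when they divide exact edits by all edits. A guide modification that suppresses one type of error improves that score, yet yields no detectable increase in exact edits. In both cases the news comes from underneath the fraction bar.

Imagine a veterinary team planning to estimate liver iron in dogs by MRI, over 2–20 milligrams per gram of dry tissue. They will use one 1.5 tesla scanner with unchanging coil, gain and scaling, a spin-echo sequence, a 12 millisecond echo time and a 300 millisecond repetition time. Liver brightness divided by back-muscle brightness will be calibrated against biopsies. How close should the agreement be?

Again there is a denominator free to move, and its movements will be credited to the numerator. Muscle takes the place of total enzyme or total edits. Those push the answer one way, whereas muscle could push either way from dog to dog. Agreement may be needlessly poor, and a useful scan might be abandoned.

The arithmetic cannot say when this matters, but limited evidence from minipigs can. On a steady scanner, dividing by muscle can create more scatter than it cures, especially with short repetition times and iron below about 34 milligrams per gram. Only at 1200 milliseconds does it help a little.

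The team should start by fitting the natural logarithm of biopsy iron to plain average liver brightness, from a square centimetre without vessels. Since dogs may differ, they should test both versions on animals excluded from the fit, and keep muscle only if it improves the predictions.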